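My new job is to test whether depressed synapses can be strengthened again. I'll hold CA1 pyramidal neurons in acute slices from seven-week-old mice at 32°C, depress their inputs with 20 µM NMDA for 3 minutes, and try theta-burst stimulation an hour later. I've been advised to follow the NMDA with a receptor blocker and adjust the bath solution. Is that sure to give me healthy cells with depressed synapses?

With washing alone, some neurons in this preparation stay irreversibly depolarized. That much is known from practice, and it could leave me testing reversal only in resistant cells.

Will I still get depression? Yes. The blocker APV prevents it when present throughout induction, but given afterward it leaves currents roughly 30% down at an hour. Will every cell recover? That I can't promise, since losses with this recipe have never been compared with losses after simple washing.

I'll take the advice. My artificial cerebrospinal fluid will contain 1.3 mM MgCl₂ and 1 mM sodium ascorbate for the entire recording. As soon as the NMDA ends, I'll run 100 µM APV for 5 minutes, then wash it out thoroughly, because the theta bursts will need working NMDA receptors. Time-matched controls will get APV without NMDA, followed by the same bursts.

I'll count the cells lost in each group. If they keep dropping out, I'll ease the pulse and confirm that it still produces depression before I try reversing it.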